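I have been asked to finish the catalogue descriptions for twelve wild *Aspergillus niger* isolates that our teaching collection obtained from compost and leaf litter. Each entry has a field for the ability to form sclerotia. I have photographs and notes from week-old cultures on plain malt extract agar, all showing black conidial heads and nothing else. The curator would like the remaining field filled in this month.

I could enter "absent" twelve times, but that would only describe those plates. Even laboratory *A. niger*, normally bare, makes abundant sclerotia when given Triton X-100, and many wild isolates respond too. This field needs its own cultures.

I'll make malt extract agar with 10 mL Triton X-100 per litre, which is 1% v/v, alongside a detergent-free batch. Our spare minimal and complete agar won't do, since the detergent fails to induce on either. Each 9 cm plate gets 25–100 conidia and six days at 30°C in steady lighting conditions. Then I'll inspect colony edges with the stereomicroscope, noting sclerotia per isolated colony, the fraction of colonies bearing them, colony density and size. I'll look again on day 14.

The laboratory strain goes into all three runs as a positive control. For isolates that stay bare, I'll try 0, 0.05, 0.1, 0.5 and 1% Triton, plus oatmeal agar as a second base. The evidence is only qualitative, so my repeats must show how reliable this is. Each entry will state the medium and make no claim about fertility.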